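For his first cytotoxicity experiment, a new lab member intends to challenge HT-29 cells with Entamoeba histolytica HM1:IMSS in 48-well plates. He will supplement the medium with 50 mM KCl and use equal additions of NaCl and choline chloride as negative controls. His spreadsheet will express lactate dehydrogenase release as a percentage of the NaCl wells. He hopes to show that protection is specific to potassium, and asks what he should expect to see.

He should expect his negative controls to protect too. In this system, 50 mM sodium or choline chloride can block most of the killing, and NaCl can nearly match KCl despite being about threefold less potent. The cause is unknown, although effects on host channels or on the amoebae are possible. Because treatments look alike near saturation, his spreadsheet could put KCl close to 100% and suggest that it does little, even when both salts are protecting strongly.

The most important changes are a no-addition reference and a lower dose. His first plate should carry all three salts at 12.5 and 50 mM beside unsupplemented medium. Each condition also needs wells without amoebae and wells with detergent, to reveal toxicity and interference with the enzyme assay.

If KCl protects while the controls leave killing unchanged, that comparison is sufficient. If either control protects, he should continue as follows.

1. Prepare all three salts at final added concentrations of 3.125, 6.25, 12.5, 25 and 50 mM.
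2. Prepare potassium sulfate at half of each molarity. This supplies equal potassium without added chloride, and its doses should be plotted as potassium concentration.
3. Add the salts just before the parasites, and measure release at 60 minutes.
4. Calculate killing as (challenged − amoeba-free) / (detergent − amoeba-free) with salt-matched wells, then rescale so that killing without additions is 100%.
5. Fit each curve, confirm that it follows the data, and compare the half-inhibitory concentrations and their confidence intervals.

If he wants to check for a purely osmotic effect, osmotically matched sorbitol is the first thing to try. Placing the mechanism in the host would take a separate test, such as channel silencing, because the salts reach both organisms.

He should redraw the plate before starting. If the controls do protect, he should report selectivity only when both potassium salts show similar potency and the controls need clearly higher concentrations.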